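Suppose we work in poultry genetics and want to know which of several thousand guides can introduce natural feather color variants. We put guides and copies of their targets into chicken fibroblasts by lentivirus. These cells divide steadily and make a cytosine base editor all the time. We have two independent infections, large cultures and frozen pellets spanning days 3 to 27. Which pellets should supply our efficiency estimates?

You may want the last ones, since edits are permanent. But cells with little editor activity may multiply faster, even in huge cultures. From about three weeks, editing can drop and replicates can drift apart. So expect to use days 10–17. That range comes from one human line, so check it by sequencing the whole series and plotting average editing. Keep consecutive days near the top where replicates and adjacent harvests agree, and stop when either editing or agreement slips. Then, for each guide and position within each infection, divide summed edited reads by summed total reads.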